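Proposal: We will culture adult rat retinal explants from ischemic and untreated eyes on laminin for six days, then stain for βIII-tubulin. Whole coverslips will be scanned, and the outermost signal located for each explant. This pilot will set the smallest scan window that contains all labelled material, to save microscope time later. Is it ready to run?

Review: One might fear that the longest fibres will run out of view, but the pilot scans entire coverslips.

The design does rely on a single identity marker in injured tissue, where other cell types may share it and be mistaken for the intended one. After ischemia, extra Müller cells and astrocytes move out of retinal explants, some expressing βIII-tubulin, and labelled area can increase with no gain in axons. That is why regrowth comparisons need a GFAP co-stain and counts of GFAP-negative axons at a fixed distance.

For this to mislead, however, someone must interpret the signal as axons. The proposal asks only where the labelled material ends. Glia may well contribute, but a window meant to contain everything labelled must contain them too. Run it as written, and size the window to the farthest signal in either group.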